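Can waiting longer make an experiment less informative? I've been reading about induced deletion of a gene that mouse sperm precursors need. The protein disappears within days, but the deficient cells then die, leaving mostly cells that escaped deletion. A late sample suggests that the knockout barely worked. More generally, whatever is selectively lost before collection looks as though it was never there.

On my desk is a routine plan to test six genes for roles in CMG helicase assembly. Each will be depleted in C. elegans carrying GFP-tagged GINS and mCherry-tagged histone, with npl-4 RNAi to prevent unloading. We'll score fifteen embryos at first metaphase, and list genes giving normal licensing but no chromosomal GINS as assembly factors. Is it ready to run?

This also counts survivors to learn what was made, so losses along the way will be invisible. Metaphase is my late harvest, and helicases that assemble without activating may be my dying cells. Their instability is unproven, but depleting the activator SLD-2 does allow GINS recruitment while leaving little mitotic CMG. Our list could therefore include activators.

Unlike the mouse work, mine can't simply use whichever early time catches the population, because soluble nuclear GINS obscures the bound protein. I need condensed chromosomes, and both defects happen to prolong the condensation left from meiosis.

Since bare mitotic chromosomes don't prove failed assembly, I'm revising the plan. We'll drop npl-4 RNAi and record the female pronucleus from the end of meiosis II through decondensation. Untreated embryos, dnsn-1 RNAi for failed assembly and mcm-10 deletion for delayed activation will set the thresholds. A delay without chromosomal GINS will count as failed assembly, given normal licensing and nuclear GINS. A delay with persistent GINS will mark a suspected activator, to be checked for CDC-45 retention.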